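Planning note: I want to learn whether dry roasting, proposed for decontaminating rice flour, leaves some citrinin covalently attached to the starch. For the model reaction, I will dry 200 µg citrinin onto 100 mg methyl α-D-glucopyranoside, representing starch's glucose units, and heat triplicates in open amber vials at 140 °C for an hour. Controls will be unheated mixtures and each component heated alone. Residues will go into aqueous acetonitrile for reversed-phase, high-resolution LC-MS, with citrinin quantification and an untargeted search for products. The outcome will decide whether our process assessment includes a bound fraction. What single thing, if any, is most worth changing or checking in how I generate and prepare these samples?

We have about 0.8 µmol of citrinin and 515 µmol of glucoside, apparently an ample excess. Even 0.1% conversion would give a few hundred nanograms of adduct, which should be detectable in a few millilitres. Small glucoside adducts should dissolve in aqueous acetonitrile, the excess sugar will elute early, and the controls will identify ordinary degradation products. Warming the vials takes only minutes of the hour.

But how much glucoside can the citrinin reach? It melts near 168 °C, so at 140 °C we expect it to remain largely crystalline. If we guess at 100 µm crystals, 100 mg offers about 40 cm² of surface. At two or three molecules per square nanometre, that exposes roughly 0.02 µmol. Our 600-fold excess becomes one accessible sugar per forty citrinin molecules, with most of the toxin lying against itself. The deposition solvent or local melting could improve mixing, but we cannot count on it.

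Rice starch is quite different. Its granules are only about 5 µm across and substantially amorphous, and flour starts with around 12% water, which aids molecular movement and changes how citrinin decomposes. Any trace of water in our open vials will leave quickly, whereas a bed of flour heats while still moist. We could therefore see little binding in the model simply because the reactants hardly met, or because the reactive breakdown products never formed. A positive result would show that the chemistry is possible, but a negative could wrongly remove the bound fraction from the assessment.

That false negative is the risk worth acting on, so the one change is to generate the deciding samples in rice starch at flour moisture, spiked and roasted under process conditions. We would extract free citrinin, then digest the residue enzymatically and search for citrinin-bearing sugars, with unheated spiked starch carried through identically to distinguish attachment from entrapment.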